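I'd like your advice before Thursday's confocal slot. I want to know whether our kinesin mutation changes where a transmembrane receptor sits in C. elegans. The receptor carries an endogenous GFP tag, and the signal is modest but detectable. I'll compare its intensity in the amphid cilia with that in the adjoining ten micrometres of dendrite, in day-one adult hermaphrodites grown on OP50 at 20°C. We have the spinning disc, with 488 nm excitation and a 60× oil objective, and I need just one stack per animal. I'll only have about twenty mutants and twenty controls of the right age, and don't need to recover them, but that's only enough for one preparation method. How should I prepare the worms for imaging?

The measurement is a ratio between cilia and adjoining dendrite, from one stack per animal, with modest GFP signal. The worms need to stay still for seconds, and the preparation must preserve both fluorescence and receptor position. With twenty per genotype, I also want a method that wastes few animals.

Fixation would stop all movement, but it can dim GFP, raise background and distort membranes, which this signal can ill afford. Polystyrene beads avoid drugs, but the nose often keeps moving, and firmer compression could deform the very structures being measured.

Sodium azide gives excellent stillness, but it depletes ATP and stops motor transport. Controls would lose a process that the mutants may already partly lack, so receptor redistribution during the wait could narrow the difference. That may be slight over a few minutes, but there is no reason to accept it. Levamisole paralyses through muscle acetylcholine receptors and should leave ciliary transport running.

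Could levamisole treat the genotypes unequally? A kinesin mutation affecting synapses might shift drug sensitivity, but a millimolar dose should paralyse both, with perhaps some difference in onset. Muscle contraction could bend the dendrites slightly, which tracing along their length will accommodate. Mutant cilia might be shorter, but that concerns where the measurement regions are drawn and would arise with any mount. Gut autofluorescence lies well behind the nose, and differences in depth should largely cancel between neighbouring regions in one animal.

I would mount the worms alive in 10 mM levamisole in M9 on fresh 5% agarose pads under a number 1.5 coverslip, about five per slide, and image once their noses are still. My two precautions are to alternate genotypes, finishing each slide within about twenty minutes of drug exposure, and to fix the acquisition settings beforehand on spare tagged animals of any age. I am confident that this routine preparation is the best use of Thursday's forty worms.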